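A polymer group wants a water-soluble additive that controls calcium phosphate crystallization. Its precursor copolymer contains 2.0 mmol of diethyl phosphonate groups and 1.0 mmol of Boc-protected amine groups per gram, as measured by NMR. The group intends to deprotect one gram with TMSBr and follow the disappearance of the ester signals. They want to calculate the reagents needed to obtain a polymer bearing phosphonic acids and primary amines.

Put 3-mercaptopropyl silica and triethylamine into the mixture before adding TMSBr. The reason and the amounts follow from tracking the ethyl groups.

Each phosphonate loses two as ethyl bromide, so one gram releases 4.0 mmol. Meanwhile, Boc cleavage exposes 1.0 mmol of amine. Silyl-mediated cleavage need not supply enough acid to protonate it, so even an unheated, base-free mixture can undergo N-ethylation. Ester signals disappear either way, and no purification can remove ethyl groups bonded to the chain.

A competing nucleophile must therefore be present during cleavage, in excess over the ethyl bromide. Four thiols per diester gives 8.0 mmol. Silica mass equals thiol required divided by loading, so a loading of 1.2 mmol/g requires 6.7 g. Include 8.0 mmol of triethylamine, which presumably helps convert the thiol into a filterable thioether. Base by itself could make matters worse.

Applying this to polymers goes beyond the evidence, which concerns small piperidines. Test a little first, checking recovery from the silica and looking for N-ethyl NMR signals after removing triethylammonium salts.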